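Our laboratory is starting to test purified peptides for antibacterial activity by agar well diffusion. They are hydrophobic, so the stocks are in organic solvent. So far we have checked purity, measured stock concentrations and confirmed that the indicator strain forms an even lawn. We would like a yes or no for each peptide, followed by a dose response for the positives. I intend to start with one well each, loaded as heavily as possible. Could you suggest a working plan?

Replace the single well with a series spanning at least three orders of magnitude. This matters more than any other choice. You might expect poor solubility merely to make zones level off, but such a peptide can produce its widest zone at a small dose and none at ten times as much. Your first pass could discard a real antibiotic.

1. Prepare loads of 0.05, 0.5, 5, 50 and 100 µg in one fixed volume, such as 50 µL. Include a solvent-only well, and write down each concentration as mass over volume.
2. Locate the dose with the biggest zone and add roughly twofold increments above and below it. Pay special attention to any gap between an active well and a heavier, blank one.
3. Lay out later plates using the largest pilot zone plus a margin. Intermediate loads may need the most space.
4. Repeat heavy loads that gave nothing alongside a working dose diluted from the identical stock. If just the weaker sample inhibits, you know that the stock is active and the bacteria are susceptible.
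5. For related peptides, begin comparisons close to the parent's best dose, but complete the series before answering no.
6. Plot every well, including the negatives. State the smallest dose that works, the dose that works best and the largest that still works. If your top dose inhibits, say that no upper end was found.

When zones grow steadily, fit squared zone width against log dose within the tested range. When they turn downward, neither a rising nor a saturating fit belongs across that stretch.

You can explore a downturn by inspecting for precipitate and reading all concentrations in a broth assay. Sustained inhibition there would hint at a delivery problem in agar, though neither check is a proven diagnostic. Support for the downturn is narrow, and its cause, prevalence and occurrence in liquid are unknown. Find the range again for each new system.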